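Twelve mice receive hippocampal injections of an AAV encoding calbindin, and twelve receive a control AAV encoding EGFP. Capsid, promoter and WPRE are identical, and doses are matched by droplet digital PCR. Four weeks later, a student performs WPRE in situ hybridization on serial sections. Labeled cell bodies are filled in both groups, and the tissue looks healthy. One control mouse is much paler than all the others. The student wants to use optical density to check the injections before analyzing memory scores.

**Question 1. Is there a reason to expect this control to stain weakly despite good delivery?**

Nothing in the design suggests so. That concern arises when a control has no open reading frame. Such RNA tends to give weak, punctate signal, probably because it stays in the nucleus or decays faster, and delivery then has to be judged by anatomical spread and vector DNA. This control encodes EGFP. Both vectors therefore make translated messenger RNA, which fits the filled cells seen in both groups. The student can go ahead with ordinary densitometry.

**Question 2. How should the measurement be made?**

First, choose sections at matching anatomical levels that were hybridized and developed together, and code the slides to hide group identity. Image them with fixed illumination and exposure, avoiding saturation. Next, outline the hippocampus using anatomical landmarks and measure its mean optical density. Subtract the background measured in uninjected tissue from the same staining run. Average the corrected values to obtain one value per mouse. Finally, plot those values by group, report the difference with its confidence interval, and confirm that labeling lies in the intended region. Similar density and placement support comparable transduction, although an RNA stain does not count vector genomes.

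**Question 3. What should the student conclude about the pale mouse?**

It may have had a poor injection or a staining failure. The other controls received the same construct and stain well, so vector design does not explain it. The student should stain adjacent sections alongside a known positive, check RNA quality with a housekeeping probe, locate the needle track and read the surgical notes. If the RNA is intact and WPRE labeling remains faint, poor delivery is the reasonable reading. The study's predefined rule for failed injections should then be applied without looking at that animal's memory score.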